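Endosomes bearing the enzyme IRAP can almost disappear from dendritic cells after knockdown of Sec22b, possibly because IRAP is sent astray. The knockdown is aimed at a different delivery route, and standard stains overlook the damage. Since antigen presentation also needs IRAP, that route's importance may be exaggerated.

Mutants of HIV integrase chosen for their failure to bind RNA pose a related problem. They can pass folding and catalysis checks while also losing hold of a host partner, INI1. In each case a second function goes missing, and the customary controls don't look for it.

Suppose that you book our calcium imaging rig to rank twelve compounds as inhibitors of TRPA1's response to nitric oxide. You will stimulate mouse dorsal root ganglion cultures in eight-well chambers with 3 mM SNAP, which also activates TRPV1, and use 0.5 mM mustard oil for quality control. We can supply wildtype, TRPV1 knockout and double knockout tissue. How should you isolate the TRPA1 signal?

Clearing away an unwanted activity can damage the wanted one if the two are linked. Here TRPA1 is at risk, as IRAP and INI1 binding were, and mustard oil is the control that passes regardless. You could end up ranking noise, or deciding that the signal belonged to TRPV1. Fortunately, this link differs from integrase's shared surface in that brief inhibition largely avoids it.

TRPV1 deletion can reduce slow, TRPA1-mediated SNAP responses to background, whereas most persist under an antagonist. This has little replication, and other labs find many knockout cells responsive to lidocaine or hemin, so please pilot your own conditions.

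We recommend wildtype cells with 1 µM BCTC, started three minutes before a five-minute SNAP application. Confirm that 100 µM AP-18, a TRPA1 blocker, removes the slow responses. If you prefer knockouts, first compare their amplitudes and responder counts with these cells. Ten minutes of 100 µM forskolin and 50 µM m-3M3FBS may partly restore a missing signal, but accept it only if sensitized double knockouts remain near 1%.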